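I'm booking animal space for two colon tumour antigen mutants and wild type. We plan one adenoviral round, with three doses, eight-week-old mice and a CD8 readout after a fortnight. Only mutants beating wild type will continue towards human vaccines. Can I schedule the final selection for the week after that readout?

That date rests entirely on a comparison at high expression, where contrasts often shrink. A fluorescent reporter meant to be degraded unless protected by an RNA glows regardless when overproduced, probably because disposal falls behind.

Your vector could similarly lift wild type level with a superior mutant, which you would then reject. Three doses are no guarantee, since adenoviral ties can persist on dilution, possibly because each remaining transduced cell is still amply supplied.

Put selection after a second, weaker round. Reserve time for a wild-type pilot, then an intramuscular prime and boost with about 1.5 µg of mRNA in lipid nanoparticles. Book at least ten mice per group, and eliminate tied mutants only if this round also excludes a useful gain.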